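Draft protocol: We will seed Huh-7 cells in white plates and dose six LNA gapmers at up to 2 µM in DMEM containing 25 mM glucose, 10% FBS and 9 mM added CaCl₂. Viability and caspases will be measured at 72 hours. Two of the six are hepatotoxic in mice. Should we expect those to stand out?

Comments: The cells face only favourable conditions, and weaknesses often stay hidden until a load is applied. Colon cell sheets on standard membranes look sound in air, yet disintegrate when their upper side loses oxygen and receives bacteria.

Your favourable condition is glucose. It lets hepatoma cells get by on glycolysis, probably masking mitochondrial injury, so both toxic gapmers may look deceptively mild. Galactose forces respiration and can reveal much clearer death and caspase activation. Please revise as follows.

1. Use glucose-free DMEM with 10 mM galactose, keeping the serum and calcium.
2. Pilot two to five days, with glucose plates alongside.
3. Normalise to oligo-free wells in each medium.
4. Require healthy untreated cells, and separation of the toxic gapmers from a tolerated control.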